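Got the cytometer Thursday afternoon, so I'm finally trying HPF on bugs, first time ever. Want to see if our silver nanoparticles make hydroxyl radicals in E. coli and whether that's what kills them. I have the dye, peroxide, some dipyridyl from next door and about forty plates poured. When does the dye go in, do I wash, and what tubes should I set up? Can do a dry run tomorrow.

Add the dye first. Load mid-log cells (OD600 about 0.2) with 5 to 10 µM HPF for 30 minutes in the dark, split, and treat for about an hour with the dye still present. Skip the wash, since the product leaks out. Just dilute about 1:100 in filtered PBS and read promptly in the FITC channel.

Set up untreated, nanoparticles and peroxide (1 to 2 mM), each with and without 500 µM dipyridyl added 15 minutes beforehand. Add untreated and nanoparticle-treated cells without dye, plus nanoparticles and dye without cells, since particles can scatter like bacteria. Use low-chloride medium, because chloride precipitates silver.

Tomorrow, find a dose that kills 90 to 99%, and check that peroxide plus a little ferrous salt lights up the dye. Spot 10 µL drops of tenfold dilutions in triplicate so that one or two plates cover each tube, and dilute into 0.1% thiosulfate to quench the silver ions. On Thursday, trigger on side scatter with log scales and collect 20,000 cells.

If dipyridyl lowers both signal and killing, that supports a role for hydroxyl radicals, though it can also bind silver. If the signal returns to baseline but killing persists, they probably aren't the killer. If it stays up or rises, the test is inconclusive, so compare killing without oxygen next. Dipyridyl can raise both signal and killing with a membrane-damaging agent, though this varies by agent and may not apply to silver. Add a silver nitrate tube if you can, since released ions often explain the killing.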